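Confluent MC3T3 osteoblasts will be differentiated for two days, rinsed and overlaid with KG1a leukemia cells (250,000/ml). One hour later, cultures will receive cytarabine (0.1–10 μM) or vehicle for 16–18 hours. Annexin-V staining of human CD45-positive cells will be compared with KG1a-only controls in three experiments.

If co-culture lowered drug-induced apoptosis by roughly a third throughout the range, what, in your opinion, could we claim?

Let's draw the two wells: KG1a alone, and KG1a on osteoblasts, each with its own vehicle control. If cytarabine adds 30 percentage points of apoptosis in the first, it adds about 20 in the second. Human CD45 gating keeps the mouse cells out of that count.

Now, could the drug be killing our monolayer? Cytarabine mainly kills cells that are replicating DNA. Confluent, differentiating MC3T3 cells are largely out of cycle, and exposure lasts only 16–18 hours, so we expect little loss. To distort the result, damage would have to be extensive, and it would most likely weaken protection at the highest doses. Similar protection across a hundredfold range argues against that. A look at a treated osteoblast-only well is enough to check.

Next, are we sampling the same population in both wells? Some KG1a cells will stick to the monolayer, so we should pool floating and attached cells and treat the controls alike. To manufacture this effect, we would have to selectively lose a third or more of the dying cells, which is unlikely with a complete harvest. Leaving attached, protected cells behind would tend to understate it.

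So we can claim that co-culture with differentiating MC3T3 osteoblasts partially protects KG1a cells from cytarabine-induced apoptosis, by about a third at 0.1–10 μM over 16–18 hours. We cannot yet say whether contact, secreted factors or slower cycling is responsible, whether the effect is specific to osteoblasts, or whether it improves long-term survival.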